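A germ-free mouse carries about 3 g of caecum, a gut pouch whose contents a magnetic resonance scanner variably scores as fat. The animal can therefore scan as fat as an ordinary mouse while being leaner, and its fat depots must be dissected and weighed.

Similarly, a maize leaf fed labelled carbon dioxide accumulates more labelled malate than its photosynthetic pool appears to hold, probably because other pools slowly take up label too. In both cases, a measurement named for one component collects contributions from others.

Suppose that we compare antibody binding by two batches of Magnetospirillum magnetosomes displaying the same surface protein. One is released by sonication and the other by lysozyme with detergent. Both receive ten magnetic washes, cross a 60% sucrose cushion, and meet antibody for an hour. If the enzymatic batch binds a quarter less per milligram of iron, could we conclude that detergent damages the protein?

Here the inclusive measurement is the denominator, and anything that swells it makes the product look weaker. Free magnetosomes correspond to true fat or photosynthetic malate, and unlysed cells to the gut contents or slower pools. Such cells are magnetic and can persist through washes and cushion. Their crystals are hidden from antibody, and magnetite may account for only 25–45% of their iron.

Enzymatic lysis can leave about a tenth of cells intact. If these are recovered as well as free particles, iron overstates free magnetosomes by a calculated 25–45%. The poorer extraction would seem to yield more while binding about 20–30% less per milligram, with no damage at all.

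Before blaming detergent, count cells before and after lysis, and search both products by electron microscopy. If cells remain, disrupt and purify again, then repeat the iron and binding assays.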